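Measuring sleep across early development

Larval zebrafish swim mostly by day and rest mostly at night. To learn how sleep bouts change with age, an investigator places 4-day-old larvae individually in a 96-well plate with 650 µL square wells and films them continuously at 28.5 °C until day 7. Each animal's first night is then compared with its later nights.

Such recordings are best made sealed. Fill the wells to the brim, dry their edges, and apply optical qPCR film for the entire run. Omit wells with trapped bubbles, which can disrupt tracking, and load extra animals accordingly. Although an open plate seems safer for breathing, these larvae tolerate sealing. Open wells lose water, and daily replenishment leaves a repeated rise and sudden fall in salinity. This may explain their reportedly weaker behavior, which could be mistaken for an age effect. The advantage remains unquantified, but siblings recorded both ways provide a check.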